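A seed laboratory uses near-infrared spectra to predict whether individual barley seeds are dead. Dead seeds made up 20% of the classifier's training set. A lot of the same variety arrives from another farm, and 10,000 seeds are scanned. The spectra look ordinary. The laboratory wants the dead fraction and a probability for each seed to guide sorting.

**1. Can the scans alone supply the dead fraction?**

They cannot do so reliably. Expectation-maximisation and confusion-matrix inversion assume that live and dead seeds each look exactly as they did in training. A slight moisture difference can be magnified into a large apparent change in viability. The mean prediction escapes this magnification but is pulled towards 20%. Scanning more seeds removes neither bias.

**2. What should the laboratory measure?**

It should run a reference viability test on seeds drawn randomly throughout the lot, without consulting scores. For dead fraction π and 95% margin d, it needs 3.84π(1 − π)/d² seeds. Taking the worst case, π = 0.5, a margin of 0.05 calls for 384. This also reveals how far off the scan-only estimates are, which cannot be known beforehand.

**3. Suppose 40% prove dead. How do the probabilities change?**

Each seed's odds are multiplied by (0.4/0.6)/(0.2/0.8), or about 2.67, so a probability of 0.50 becomes 0.73. Even a correct fraction may leave miscalibration, so verify on separately tested seeds before choosing a sorting cutoff.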